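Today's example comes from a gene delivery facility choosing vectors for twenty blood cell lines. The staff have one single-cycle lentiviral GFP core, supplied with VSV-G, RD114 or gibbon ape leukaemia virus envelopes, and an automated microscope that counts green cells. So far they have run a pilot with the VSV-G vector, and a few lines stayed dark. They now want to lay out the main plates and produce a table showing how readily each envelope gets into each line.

A hasty table would omit the dark lines and divide everything else by VSV-G, losing usable lines and exaggerating some scores. Remember that green cells require both entry and a working core. A line may obstruct only VSV-G's way in and welcome RD114. Where VSV-G entry is ten times worse, your ratio comes out ten times too high.

So, first, put all the envelopes on all twenty lines, seeding equal cell numbers. With so few candidates, add another broadly active control that uses a different receptor, such as the amphotropic envelope.

Second, set each line's threshold from replicate wells given dose-matched particles without an envelope.

Third, keep any line in which any envelope reproducibly clears that threshold. This is the step that matters most. An RD114 signal proves that the core works there, so failure with a validated VSV-G stock points to entry.

Fourth, call completely dark lines unresolved. The more unrelated envelopes fail, the likelier a later block becomes, but you need an independent entry assay to locate it.

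Fifth, score each envelope by itself. At an unsaturated dose, turn the green fraction p into m = −ln(1 − p). Calculate T = (m − m_background)/v, where v is stock volume, and report log10(T_line/T_reference), using the same stock on one fixed susceptible line. VSV-G gets its own column, and undetected entry gets an upper bound.

Finally, image negatives again later, since signal can lag. Dilute saturated conditions tenfold, and further if necessary. Where just one envelope works, confirm it with a blocking antibody or receptor knockdown.

This reasoning rests on limited evidence from replicating VSV, with entry blocks inferred, and the score is an untested convention. It should carry over to our vectors, but only your plates can tell you which envelope succeeds. They cannot tell you whether its parent virus would replicate.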